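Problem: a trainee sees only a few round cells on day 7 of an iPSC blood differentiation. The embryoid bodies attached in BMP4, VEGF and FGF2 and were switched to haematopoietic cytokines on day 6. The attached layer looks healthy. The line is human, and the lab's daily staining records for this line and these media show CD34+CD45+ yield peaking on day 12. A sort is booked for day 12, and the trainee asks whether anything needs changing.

Keep the booking and continue the normal feeds. A sparse suspension on day 7 is compatible with a culture whose progenitors peak five days later.

A day 12 harvest causes trouble when it is borrowed from human work and applied to dog iPSCs grown as attached embryoid bodies. There, double-positive cells can appear on days 6–7 and disappear by day 9, even as floating cells multiply. Here the cells are human, and the date comes from daily measurements of the wanted population in the same line and media. There is no reason to bring the sort forward or repeat the time course.

At each medium change, recover floating cells and return them to their well. On day 12, harvest the fractions specified in the lab's protocol and stain for viability, CD34 and CD45. Use the usual controls to set gates, then sort live, single, double-positive cells. Record yield as the viable count multiplied by the double-positive fraction, and compare it with previous runs. Revisit the schedule if the line or protocol changes.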